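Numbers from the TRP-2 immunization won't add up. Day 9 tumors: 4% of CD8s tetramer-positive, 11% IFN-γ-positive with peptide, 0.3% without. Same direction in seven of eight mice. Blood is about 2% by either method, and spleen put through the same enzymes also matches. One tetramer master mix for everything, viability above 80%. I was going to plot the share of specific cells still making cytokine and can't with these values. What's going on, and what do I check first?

Most likely the tetramer is undercounting in the tumor, so it can't be your denominator. T cells that have recently met antigen downregulate TCR and CD8, and TRP-2 cells are often low affinity to begin with, so they can stain poorly yet respond to hours of abundant peptide. Your blood and digested spleen argue against reagent or enzyme problems, and 0.3% background can't explain the gap.

Check in this order:

- In your existing files, compare unstimulated CD3 and CD8 intensity between tumor and spleen, and look for a dim tetramer shoulder among PD-1-high cells. Confirm that both assays use the same CD8 gate, including dim cells.
- Split a fresh digest and compare your usual stain with 50 nM dasatinib pretreatment for 30 minutes at 37°C, followed by tetramer, an anti-fluorochrome antibody, and CD8 last. Include an irrelevant tetramer, and keep dasatinib out of cytokine wells.
- Rest another aliquot for several hours to overnight, ideally after removing tumor cells, since dasatinib won't restore TCR already lost.

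A rise toward or beyond 11% supports undercounting. If nothing changes, sort tetramer-negative CD8s and restimulate them with fresh presenting cells to test for missed responders directly.

Plot the two frequencies separately, paired by mouse, and drop the ratio, since both assays can miss cells even with improved staining. Weak producers still count as positive, so your 11% may be impaired. Among IFN-γ-positive cells, compare IFN-γ intensity, TNF coproduction and CD107a between tumor and spleen. Also run tenfold peptide dilutions, normalizing each sample to its top-dose plateau. Lower tumor responses at intermediate doses indicate reduced functional avidity.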